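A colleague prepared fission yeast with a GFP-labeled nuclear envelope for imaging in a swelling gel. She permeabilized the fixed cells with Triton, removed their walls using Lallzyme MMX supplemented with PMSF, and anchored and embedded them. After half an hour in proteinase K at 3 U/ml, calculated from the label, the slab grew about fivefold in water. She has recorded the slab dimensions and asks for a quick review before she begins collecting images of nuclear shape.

The slab's size does not establish that the yeast expanded, and the PMSF gives reason to doubt it. Such mild proteinase K treatment apparently needs help from a protease impurity in Lallzyme. With that help blocked, cells may stretch irregularly or stay small inside a fully swollen gel. Her early Triton step also sacrifices fluorescence, both directly and during the subsequent wall digestion.

She should repeat the preparation as follows.

1. Give cells 10 minutes in 3.2% paraformaldehyde and 0.1% glutaraldehyde, followed by one PBS wash and two in citrate/phosphate with 1.2 M sorbitol at pH 5.8.
2. **Remove both the Triton pretreatment and the PMSF.** Incubate about 6 OD units at 30°C for two hours in 1 ml of the sorbitol buffer with 100 mg/ml Lallzyme, verifying the amount for her batch.
3. Wash twice with PBS containing 1.2 M sorbitol, anchor in it overnight with 0.1 mg/ml Acryloyl-X, and wash once more.
4. Include **0.05% fresh glutathione** in the gel mixture to limit radical damage to GFP.
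5. Determine the proteinase K's active fraction from casein digestion, reading Folin color at 660 nm against tyrosine standards. Even new enzyme can fall well short, so use 3 U/ml divided by that fraction.
6. Treat gels at 37°C for 30 minutes with this corrected dose in 50 mM Tris, pH 7.5, 1 M NaCl, 1 mM EDTA and 0.2% Triton X-100, and expand in water.

Before interpreting shapes, she should confirm roughly fivefold growth of both nuclei and cell widths. The proposed mechanism is unproven, and parallel tubes differing only in PMSF would show whether the inhibitor matters in her hands. If inhibitor-free cells still lag, she should raise proteinase K only as far as uniform expansion requires.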